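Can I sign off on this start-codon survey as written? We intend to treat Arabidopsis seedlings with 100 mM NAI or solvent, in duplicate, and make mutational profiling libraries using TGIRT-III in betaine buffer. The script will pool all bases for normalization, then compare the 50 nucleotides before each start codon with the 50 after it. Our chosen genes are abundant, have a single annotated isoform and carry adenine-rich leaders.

The two sides of this comparison differ in what they're made of, as well as in the property we care about. A detector with uneven sensitivity will turn the first difference into an apparent second one. It will do so in every replicate, too, so reproducibility won't warn me.

Our upstream windows are loaded with adenine. If that base is under-read, they'll look too structured, and we could miss an open region or announce a fold that isn't there.

My instinct says adenine should be the loudest base, but that comes from other SHAPE protocols. When TGIRT-III reads NAI adducts, it can have the smallest mutation increase of the four. That rests on limited evidence, so I'll treat it as a working expectation, and won't infer pairing from low adenine values alone.

The script needs additions before I sign. It should require 1,000 reads per position in both libraries, then plot cumulative distributions of treated and control rates for each base before normalization. It should report adenine's mean increase relative to the rest in each duplicate. Finally, it should repeat the upstream and downstream comparison with adenines removed from both sides.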